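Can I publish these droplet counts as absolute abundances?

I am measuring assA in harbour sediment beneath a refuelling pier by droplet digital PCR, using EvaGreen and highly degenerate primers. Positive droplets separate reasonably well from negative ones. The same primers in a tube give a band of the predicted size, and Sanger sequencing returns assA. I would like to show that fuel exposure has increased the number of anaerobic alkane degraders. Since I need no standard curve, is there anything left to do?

Deep-sequence the products and measure uncontaminated sediment before calling these assA counts. EvaGreen, like SYBR, reports any double-stranded product, so a droplet can turn positive when your primers amplify an unrelated gene. Your gel cannot distinguish products of similar length, and a Sanger trace can look convincing over a crowd of individually rare sequences, even if most are not assA.

Begin with comparable clean sediment from the same harbour, processed identically. Its signal is your background, and pier values close to it are no evidence of enrichment.

Next, make amplicon libraries from high, low and background samples. Attach adapters to every primer, preserving the proportions used in the droplets. Merge and quality-filter the reads, cluster at about 97% identity, and search a general nucleotide database, since an assA-only collection cannot identify unrelated genes.

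Use 70% identity and coverage against known assA as an initial screen. Read the annotations, and place candidates in a tree with verified references and an outgroup such as pyruvate formate lyase. Mark each cluster as target, off-target or unresolved.

For each sample, calculate f = target reads / total quality-filtered reads, once with unresolved reads as target and once without. Use reads because clusters differ in abundance. Multiply the apparent copies by each f. This is only a sensitivity check, as purification and reamplification change proportions, and bulk PCR need not mirror droplets.

The deciding question is whether the pier still exceeds background. If it does not, or f is low, redesign the primers around confirmed harbour sequences and test again.

If you cannot sequence, publish apparent copies and say that non-specific amplification may have raised them. They are not a strict ceiling, because extraction losses and missed variants lower them. To argue for actual degradation, also measure alkylsuccinates, remembering that genes and metabolites do not always coincide and that the absence of either does not exclude it.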